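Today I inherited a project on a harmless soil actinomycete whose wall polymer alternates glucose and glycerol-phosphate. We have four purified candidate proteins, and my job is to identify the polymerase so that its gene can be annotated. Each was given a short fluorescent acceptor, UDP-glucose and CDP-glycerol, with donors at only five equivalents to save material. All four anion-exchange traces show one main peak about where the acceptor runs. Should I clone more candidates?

I should first ask where a product would elute. Five equivalents allow only about five repeats per chain on average. In galactose/glycerol-phosphate chains, the sugar's earlier shift and the charged unit's later shift can cancel over that range. Glucose might behave similarly, so these traces exclude nobody. The evidence comes from one polymer family and column type, and I will need to measure our own blind range.

I will repeat the reactions with 50 nM protein, 100 µM acceptor and 5 mM of each donor, including tubes without enzyme, without acceptor and with each donor alone. Old and new samples will be mixed 1:1 with 2 M sucrose and run beside acceptor on 25% polyacrylamide. I will photograph the fluorescence, then stain with Alcian blue and silver. An acceptor-dependent ladder or smear unlike the acceptor and single-donor lanes will identify a polymerase.

Before trusting a negative lane, I need known short products that separate from acceptor on that gel. Injecting those same standards will show which lengths our column hides.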